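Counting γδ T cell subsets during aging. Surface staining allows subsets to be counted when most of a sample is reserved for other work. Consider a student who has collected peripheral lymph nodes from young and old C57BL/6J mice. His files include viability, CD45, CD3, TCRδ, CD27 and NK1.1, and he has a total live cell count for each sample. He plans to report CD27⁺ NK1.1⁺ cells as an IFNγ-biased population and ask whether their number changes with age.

This interpretation would be unsafe in FVB/n mice, whose lymph node and lung γδ T cells carry more NK1.1 on the CD27⁻ IL-17-biased subset. There, CD27 should define the IFNγ-biased population without an NK1.1 requirement. The student's animals are C57BL/6J, however, and in this strain both markers point toward IFNγ. His usual reading stands.

He should first identify live, single CD45⁺ CD3⁺ TCRδ⁺ events, then draw CD27 and NK1.1 quadrants from fluorescence-minus-one controls. For each mouse, the calculation is:

Subset number = total live cell count × (CD27⁺ NK1.1⁺ γδ events ÷ all live single-cell events).

He can then compare the age groups, treating each mouse as one replicate. Reporting the subset's percentage of γδ T cells alongside its number helps distinguish a change in composition from a change in node size.

As with any surface phenotype, the result counts cells inclined to make IFNγ and does not capture every producer. A claim about actual production would call for stimulation and intracellular staining, but his counting question can be answered from the existing files.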